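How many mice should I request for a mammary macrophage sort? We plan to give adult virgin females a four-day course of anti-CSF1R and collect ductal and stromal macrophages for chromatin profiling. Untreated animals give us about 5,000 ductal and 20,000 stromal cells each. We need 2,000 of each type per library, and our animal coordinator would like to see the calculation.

Measure how much of each subset survives your exact regimen before committing to a number. One overall depletion figure would mostly describe your stromal cells. Mutant phenotypes cannot settle it either, since needing CSF1R during development differs from needing it over four days of adulthood.

The adult submandibular gland shows why this matters. Both its main subsets need CSF1R to develop, and blockade strongly reduces the CD11c+CD206− one. Its CD206+ cells, however, are relatively spared in some hands and markedly lost in others, for reasons that remain untested. You will have to check mammary tissue for yourself.

1. Confirm that your baselines come from females of the same age.
2. Write a provisional budget with heavy loss of both subsets. Retentions of 0.05–0.2 are reasonable placeholders, though they are only assumptions.
3. Calculate mice per replicate as required cells × safety factor ÷ (baseline × retention), round up, and keep the largest answer. At 0.1 retention and a factor of 1.5, you need six mice for ductal cells and two for stromal cells, so request six.
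4. Run a few antibody and isotype animals, and replace each placeholder with the ratio of their absolute counts per gland. Avoid percentages, which rise for one subset when the other falls. If retention were 0.8 for ductal cells and 0.05 for stromal cells, you would need three mice, with stromal cells now limiting.
5. Stain sections for IBA1 plus CD206 to see whether missing cells are gone or just poorly released.

Should counts and imaging confirm that one subset is spared, you could also probe function by comparing blockade with ablation of both. A shared defect would implicate the sensitive subset without clearing the other. Recheck if you change age or treatment length, and remember that survivors may have altered transcription even when their numbers hold.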